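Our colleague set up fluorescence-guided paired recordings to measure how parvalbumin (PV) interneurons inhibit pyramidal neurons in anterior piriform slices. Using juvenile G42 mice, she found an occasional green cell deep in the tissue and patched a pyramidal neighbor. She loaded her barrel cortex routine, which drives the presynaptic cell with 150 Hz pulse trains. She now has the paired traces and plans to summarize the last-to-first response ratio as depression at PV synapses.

The presynaptic cells need identifying before that ratio is interpreted. A transgene that labels only occasional, deep cells in a new region may have selected a different type. Piriform G42 cells are adapting neurons of around 450 MΩ, with spikes about 1 ms wide and maximum step-evoked rates near 70 Hz. They may miss pulses at 150 Hz, which would mimic depression. Even perfectly followed trains would not describe typical fast-spiking PV synapses.

She should first check each presynaptic trace for spikes. In new pairs, she should characterize the green cell with 10 pA steps before choosing a train frequency. Fast-spiking green cells in the neocortex of those slices would argue against tissue damage. She should also record piriform PV-Cre cells, standardize the intrinsic measurements from both lines as z-scores, and group them by Ward's method. Separate groups would rule out G42 as a stand-in.

The evidence for this difference is limited, and PV expression in these cells is unsettled, so staining is worthwhile. Her original question is best answered with PV-Cre pairs.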